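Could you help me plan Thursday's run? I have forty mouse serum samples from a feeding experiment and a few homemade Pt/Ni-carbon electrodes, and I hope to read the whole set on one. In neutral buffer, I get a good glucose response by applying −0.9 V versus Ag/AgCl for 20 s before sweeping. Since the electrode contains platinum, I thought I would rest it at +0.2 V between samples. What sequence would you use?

Change that rest to −0.2 V for 60 s. Your platinum mainly makes hydroxide, while NiOOH reacts with glucose. The resulting gluconate is thought to cling to oxidized nickel and leave at mildly negative potentials. Resting at 0 to +0.2 V makes reuse worse, and your strong pulse alone will not stop later mice from reading low.

Program an unstirred cycle: your 20 s pulse, an immediate sweep from 0 to +0.8 V and back at 50 mV/s, the −0.2 V rest in the same liquid, and finally a solution change. Condition each electrode with five cycles in fresh buffer.

Few cleaning settings have been explored, so before Thursday, repeat your strongest standard on separate electrodes using no rest or rests near −0.2 V. Keep whichever gives the steadiest raw currents, as ratios can mask deterioration.

Then calibrate using the absolute ratio of the +0.7 V anodic current to the +0.5 V cathodic current, establishing your own linear range. Dilute sera fivefold in buffer, correct for that dilution, and include blanks and spiked samples.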